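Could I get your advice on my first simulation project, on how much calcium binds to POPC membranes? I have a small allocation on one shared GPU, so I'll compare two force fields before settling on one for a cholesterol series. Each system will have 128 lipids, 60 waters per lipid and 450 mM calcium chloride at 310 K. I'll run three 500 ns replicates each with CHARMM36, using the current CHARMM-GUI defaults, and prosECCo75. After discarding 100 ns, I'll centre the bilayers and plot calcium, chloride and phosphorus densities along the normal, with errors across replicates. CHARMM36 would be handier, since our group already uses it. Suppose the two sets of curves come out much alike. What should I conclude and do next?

Similar curves would be less independent confirmation than they appear. Current CHARMM-GUI defaults include pair-specific corrections, called NBFIX, that weaken calcium's contact with lipid oxygens. prosECCo75 derives from CHARMM36 and tackles the same overbinding by scaling charges. You would therefore be comparing two related models, both adjusted to bind less calcium, and their agreement would not establish that either is accurate.

Those adjustments can also change how calcium binds. NBFIX pushes particular atom pairs apart while leaving the full long-range attraction, so it may hold hydrated calcium near the phosphates with few direct contacts. Charge scaling also weakens calcium's grip on water, and may allow more direct coordination. Averaged over a rough, moving surface, these states could give similar density peaks. I can't be sure that will happen, but it matters because cholesterol changes headgroup spacing and could affect them differently.

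The other concerns seem smaller. You have roughly 62 calcium ions, so binding will deplete the solution somewhat, but the density plateau gives you the actual bulk concentration. Chloride screens the accumulating charge and can pair with calcium, though a large difference there should show in its profiles. Slow exchange is possible, but three 400 ns sampling windows are reasonable for these weakened interactions.

If the curves match, conclude that the models agree on where calcium accumulates at this concentration. Before choosing, use the existing trajectories to count calcium ions per lipid directly touching phosphate or carbonyl oxygens, taking each cutoff from the first minimum of the radial distribution function. This needs no further GPU time. If those counts also agree within replicate error, use CHARMM36 for convenience. If they differ, I would use prosECCo75, whose correction does not depend on selected atom pairs, and report the cholesterol results as model-dependent.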